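A faint cleavage band suggests that DTT barely induces yeast to recycle their endoplasmic reticulum. That reading can be wrong: producing the band requires digestion of a tagged protein, and DTT probably inhibits digestion while triggering recycling.

Similarly, weak brain signals after irradiation needn't mean neural injury. The acrylic window through which the mouse is imaged can itself deteriorate, though nobody knows why. Both treatments appear to interfere with something that detection requires.

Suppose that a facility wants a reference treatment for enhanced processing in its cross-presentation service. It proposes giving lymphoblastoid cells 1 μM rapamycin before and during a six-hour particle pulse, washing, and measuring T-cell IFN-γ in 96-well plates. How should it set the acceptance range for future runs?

This reference also depends on a detection step exposed to treatment.

| Treatment | Target process | Detection requires |
|---|---|---|
| DTT | Recycling | Tag cleavage |
| X-rays | Brain activity | A clear window |
| Rapamycin | Antigen processing | T-cell stimulation |

The pattern is shared, though the mechanisms needn't be. Limited evidence shows that rapamycin can reduce IFN-γ after washout, even with preprocessed peptide and apparently normal viability, uptake and MHC-I. Demanding an increase would therefore reject sound runs.

The facility should anticipate a drop despite autophagy induction, and derive any range from pilot runs. These need particles and minimal peptide, each with drug and vehicle, at comparable, subsaturating responses. If both fall proportionally, rapamycin is unsuitable as a processing reference. It qualifies only if particles reproducibly fare better than peptide, by more than altered uptake explains.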